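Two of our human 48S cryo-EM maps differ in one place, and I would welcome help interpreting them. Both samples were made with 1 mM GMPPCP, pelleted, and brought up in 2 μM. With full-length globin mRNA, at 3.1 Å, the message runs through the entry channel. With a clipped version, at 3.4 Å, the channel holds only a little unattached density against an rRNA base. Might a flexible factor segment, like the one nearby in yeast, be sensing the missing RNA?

The first thing to test is whether GMPPCP has taken the message's place. Clipping the RNA freed a surface suited to bases and phosphates while the analog was abundant. Some may have stayed bound or traveled with the pellet, so the nominal 2 μM is no reason to favor protein.

Filter both maps to 3.4 Å and compare the feature's volume with that of a known nucleotide. If it is similar and still touches no chain, place GMPPCP with its base stacked on the rRNA base, and see whether the phosphates reach basic residues or magnesium. Do this even if the GTPase already holds its own copy. Refine against one half-map, validate with the other, and treat your remaining additives and ions likewise. Consider the yeast segment only after confirming that humans conserve it.

Such assignments are still provisional, and the clearest check is to remake the clipped complex with the analog withheld or exchanged. Meanwhile, present a good fit as a likely by-product of reconstitution in 1 mM GMPPCP, with no claim about sensing. Leave doubtful density unassigned.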